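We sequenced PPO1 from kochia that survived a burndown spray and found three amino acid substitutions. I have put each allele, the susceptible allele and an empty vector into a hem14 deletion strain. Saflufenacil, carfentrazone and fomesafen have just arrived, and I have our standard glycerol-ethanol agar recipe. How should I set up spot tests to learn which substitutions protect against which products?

Your first job is to find a separate pH and dose at which each product stops the susceptible strain. A standard medium with modest doses can let everything grow. Yeast may require several hundred times the enzyme IC50, and lowering the pH helps saflufenacil while hindering carfentrazone.

1. Autoclave two batches of your agar. Once they have cooled but are still molten, adjust one to pH 3 and the other to pH 6. Heating agar with acid ruins the gel.
2. Dissolve each herbicide at 100 mM in DMSO. Write down whether the carfentrazone is the ester or the acid.
3. Center the saflufenacil series on 500 µM, which is 5 mL of stock per liter, and the carfentrazone series on 100 µM, which is 1 mL per liter. Include half and double doses at both pH values. Try fomesafen up to about 500 µM on both, and inspect all plates for precipitate.
4. Pour herbicide-free partners with the same pH and DMSO, which is 0.5% for 500 µM and 0.1% for 100 µM. All four alleles should support growth on these, and the empty vector should not.
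5. Spot the susceptible strain and choose conditions that leave almost no growth. Expect pH 3 to suit saflufenacil and pH 6 to suit carfentrazone. Those expectations rest on qualitative work with a single PPO1 and yeast background, so your promoter, host, enzyme and inoculum may shift them.
6. Spot all alleles at equal density under the chosen conditions, using about four independent transformants each. Judge each against its own partner plate.

Be prepared for fomesafen to leave the susceptible strain untouched at either pH, even though it is a strong PPO inhibitor. In that case, growth is no evidence of protection, and you need enzyme assays or sprayed plants. Finally, don't use the plate doses to rank the products or predict resistance levels in the field.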